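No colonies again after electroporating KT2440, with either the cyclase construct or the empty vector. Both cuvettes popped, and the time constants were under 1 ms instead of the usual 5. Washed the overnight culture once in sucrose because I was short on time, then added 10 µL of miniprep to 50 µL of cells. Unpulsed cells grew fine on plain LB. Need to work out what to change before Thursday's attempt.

The cuvettes arced, almost certainly from too much salt. One wash leaves LB behind, and 10 µL of miniprep in 50 µL of cells can add a fair bit more. That explains both plasmids failing, so I have no reason to suspect the cyclase yet.

On Thursday I'll wash 4 mL of overnight culture per transformation three times in room temperature 300 mM sucrose, pipetting off all the supernatant each time, and resuspend in 100 µL. The extra washes only cost about ten minutes. I'll add just 1 to 2 µL of DNA, around 50 to 100 ng, and use a new 2 mm cuvette, dry outside and free of bubbles, at 2.5 kV, 25 µF and 200 Ω. I should check the gap too, since 1 mm cuvettes need only about 1.25 to 1.8 kV.

Before using any DNA, I'll pulse a spare aliquot of cells alone. Around 5 ms means they're clean. If they arc, I'll wash twice more and test the sucrose by itself, remaking it if necessary. If only the sample with DNA arcs, the miniprep needs a column cleanup and elution in water.

Straight after the pulse I'll add 1 mL LB, shake for two hours at 30°C, and plate both 100 µL and the spun-down remainder on selection. The cells pulsed without DNA can go on selective and plain LB to check background and survival, since the unpulsed control only showed that they started out alive.

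If the time constants are normal and there are still no colonies, I'll check the antibiotic and its concentration and try a plasmid known to work. The fallback is triparental mating, so it's worth starting the donor and helper cultures on Wednesday night too.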